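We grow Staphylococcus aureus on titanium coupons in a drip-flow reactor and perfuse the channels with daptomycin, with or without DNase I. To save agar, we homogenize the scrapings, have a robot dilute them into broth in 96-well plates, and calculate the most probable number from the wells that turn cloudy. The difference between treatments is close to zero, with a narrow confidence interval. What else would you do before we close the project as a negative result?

I would first check what your wells are counting. A well turns cloudy whether it receives one cell or twenty stuck together. Your most probable number therefore estimates viable cells divided by the mean viable cells per particle. DNase can break up aggregates that your homogenizer misses, and halving their size would cancel a further 50% kill. Your narrow interval says nothing about that bias.

1. Assign channels to vehicle (V), DNase alone (E), daptomycin alone (A) and the combination (C), and repeat over independent reactor runs.

2. Assay effluent and rinses alongside the coupons, removing the drug first. Calculate E − V from mean log10 estimates. An increase points to dispersal, but a flat coupon result does not rule it out, since flow carries released cells away.

3. Calculate the interaction, (C − A) − (E − V), and its confidence interval. A value below zero favors enhanced killing, provided that dispersal raises the estimates about equally with and without daptomycin.

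4. Image spare coupons at the top, middle and base of the film, since effects vary with depth. Compare cluster areas and single-cell numbers. Stain extracellular DNA with TOTO-1 and cells with SYTO 60 to confirm that the enzyme worked.

5. Examine the homogenates that the robot actually dilutes. This matters most, because those particles determine the readout.

6. If aggregation differs, wash out the antibiotic, divide samples from all four arms, and give one half a brief DNase digestion or mild sonication. Choose an exposure at which estimates level off and an already dispersed culture loses no viability. Verify that particle sizes now match.

The adjustment and the recovery step rest on reasoning, so validate them in your reactor. If A and C remain equal at matched dispersion, close the project with a finding of no detectable extra killing. Until then, masked killing is possible but unproven.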